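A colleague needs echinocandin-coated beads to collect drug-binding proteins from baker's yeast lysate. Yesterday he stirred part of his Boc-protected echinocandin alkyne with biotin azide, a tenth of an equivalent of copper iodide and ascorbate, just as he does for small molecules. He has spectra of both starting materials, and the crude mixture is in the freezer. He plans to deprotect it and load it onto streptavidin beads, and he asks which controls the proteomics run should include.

Biotin-only beads and competition with free drug are suitable controls, but first establish that there is any bait. His conditions may have produced none, in which case the beads would simply capture biotin azide. Amine protection leaves an echinocandin's other metal-binding groups available, and these are suspected of withholding copper from the reaction. A ligand belonged in the original mixture.

He should search the crude by LC-MS for the mass of alkyne plus azide. Alongside it, he should run a fresh portion under argon at 8 mM in DMF with two equivalents of azide, provisionally using premixed copper(I) iodide and 2,2′-bipyridine (0.2 equivalents each) and sodium ascorbate (0.4). He can assess it after two hours at room temperature and raise it to 60°C if needed. Checking both matters, because the case for bipyridine rests on little evidence and labs disagree.

Confirmed conjugate should be purified on C18 both before and after deprotection, which takes two hours at room temperature in 1:3 concentrated hydrochloric acid and isopropanol. The proteomics booking should wait until then.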